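At a glance, poor recovery of tagged ACE2 from insect cultures looks like failed expression. In fact this protein-trimming enzyme is secreted well, then loses its purification tag, probably by its own action. Inhibitors at harvest come too late. My general note is that a product goes on reacting for as long as it accumulates.

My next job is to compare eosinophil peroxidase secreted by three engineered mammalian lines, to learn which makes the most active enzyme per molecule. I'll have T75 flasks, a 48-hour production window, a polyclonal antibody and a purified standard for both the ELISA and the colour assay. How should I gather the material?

Those 48 hours match ACE2's time in culture, with activity at risk instead of a tag, so I could reject a good line for damage done after secretion. The related enzyme myeloperoxidase is permanently disabled by hydrogen peroxide arising in medium, unequally across lines, yet still registers by ELISA. I can only suspect that here. The remedy would be to remove the attacker, since inhibiting my enzyme would defeat the measurement.

I'll run light-shielded flasks with and without catalase, titrated from 0.5 µM and refreshed daily, adding 50 nM at harvest. Antibody capture and washing will clear catalase before it can consume the assay's peroxide. If protection raises activity per molecule, I'll rank the lines at a dose that saturates the benefit in all three.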